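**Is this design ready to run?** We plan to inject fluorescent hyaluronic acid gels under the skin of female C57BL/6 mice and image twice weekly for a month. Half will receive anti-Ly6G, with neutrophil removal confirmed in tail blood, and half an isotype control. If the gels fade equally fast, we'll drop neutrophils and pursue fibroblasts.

**Best answer:** Your decision assumes that a tool aimed at a population reaches all of it. Any members it misses can keep working, making the whole group look unimportant. Fly geneticists meet such gaps with a switch named for the peptide sNPF: it rarely labels the clock neurons containing that peptide, possibly because it copies only part of the gene's regulation.

Your antibody will leave a few neutrophils in the gel, probably enough to oxidise it, so you could abandon the right cell. Removing about 98% from blood barely changes degradation, whereas disabling the phagocyte oxidative burst essentially stops it.

Matching curves therefore won't implicate fibroblasts. Add gp91phox-deficient mice, which lack the burst, matched for sex and background. Also irradiate a group, transplant stem cells, and sample gels to see whether breakdown resumes as neutrophils return. Until then, report their role as unresolved.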